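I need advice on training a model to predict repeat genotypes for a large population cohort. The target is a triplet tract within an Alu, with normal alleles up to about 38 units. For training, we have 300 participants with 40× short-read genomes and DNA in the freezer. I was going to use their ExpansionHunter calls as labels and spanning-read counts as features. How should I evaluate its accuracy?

Replace the labels first, or your score will measure how well you imitate ExpansionHunter. In this sequence context, standard callers can differ from long-read amplicons for a majority of people with longer normal alleles. Scarce spanning reads are a likely reason, and your features share that weakness. Evidence across loci is limited, so check yours.

Select participants using SNP haplotypes from the genomes, enriching for likely long alleles. For every training and test participant, including apparent homozygotes, amplify from unique flanks and gather about 3,000 nanopore reads covering the tract. Run TRGT with common boundaries, and resolve conflicts with gels or haplotypes by inspecting reads for dropout.

These counts become a benchmark only after independent validation, because abundant reads cannot cancel a basecaller's offset. Use one basecalling model for everyone and verify a subset by capillary fragment analysis.

Then hold out at least a few dozen people, with plenty of long alleles. Report exact agreement for both alleles, missed alleles, and signed error by length. If long alleles perform poorly, release the predictions as approximate.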